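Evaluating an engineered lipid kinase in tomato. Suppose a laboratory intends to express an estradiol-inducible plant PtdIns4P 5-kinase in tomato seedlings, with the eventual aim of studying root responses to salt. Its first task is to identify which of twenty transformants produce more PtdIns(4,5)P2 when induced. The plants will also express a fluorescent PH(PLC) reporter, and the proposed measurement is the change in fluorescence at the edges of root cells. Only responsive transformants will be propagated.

A binding reporter can miss a large change in its target lipid. In Arabidopsis carrying inducible human PIP5K, PH(PLC)-CITRINE stays cytosolic in roots after 48 hours on 0.5 µM estradiol, while seedling lipids shift massively from PtdInsP to PtdInsP2. Selection by recruitment can thus eliminate highly active lines. Whether tomato or a plant kinase behaves this way is unsettled, but neither can be assumed exempt. The place to start is direct lipid measurement, with a check on whether imaging agrees.

1. Begin with the Arabidopsis format of three replicates of three six-day-old seedlings for each of the induced and mock treatments. Adapt the vessel and liquid volume to the larger tomato seedlings.
2. Supply 10 µCi of ³²P-orthophosphate per sample for about 20 hours, and confirm that this gives measurable labeling in tomato.
3. Extract the lipids, preferably from excised roots, so that the measurement comes from the organ being imaged.
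4. Separate the extracts by thin-layer chromatography and quantify PtdInsP and PtdInsP2 by phosphorimaging. Compare each induced line with its mock control.
5. Image unlabeled siblings from the same batch at the same inducer dose and time. Matching matters because the lipid response can grow with both.
6. Make this comparison in a strong line and a weaker one. A reporter that detects only an extreme increase would still reject useful plants.

Loss of the PtdIns4P sensor PH(FAPP1)-CITRINE from the plasma membrane provides qualitative evidence of kinase activity in the Arabidopsis system. It is a sensible supporting readout to try in tomato, though it should not be used to rank transformants.

If PH(PLC) recruitment follows the measured lipids in both the strong and the weaker line, use it to prescreen the remainder. Otherwise, select by chromatography, and retain every line with a useful lipid increase regardless of its appearance under the microscope.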